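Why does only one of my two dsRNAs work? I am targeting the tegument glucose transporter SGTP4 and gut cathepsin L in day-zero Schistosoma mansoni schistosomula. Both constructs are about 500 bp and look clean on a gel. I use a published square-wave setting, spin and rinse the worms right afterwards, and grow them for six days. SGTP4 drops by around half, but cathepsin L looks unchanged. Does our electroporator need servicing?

Your machine is probably fine. Try leaving the dsRNA in the culture.

Day-zero worms respond chiefly to the long dsRNA that stays around them. The likely route, though unproven, is the gut, which takes in medium almost at once. Rinsing leaves you with the pulse's effect alone, which is about 50% for tegument genes and next to nothing for gut genes. A soak typically gives upwards of 75% for both, pulse or no pulse. Reread your source protocol: if 30 µg went from the cuvette into a 1 ml well, those worms were also being soaked.

For your next run, add about 400 unpulsed worms to 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA, and wait six days. Avoid RPMI, where survival is poor. Do not go above 90 µg/ml, because you risk toxicity without better silencing. Pilot the genes individually, and anticipate a weaker 40–75% if you branch into other tissues.

Not every lab sees this pattern, and the supporting data are limited, so verify it yourself. If you want to keep electroporating, split a batch into soaked, pulsed and soaked, pulsed and rinsed, and pulsed before dsRNA addition. Pair every arm with irrelevant dsRNA. The rinsed arm isolates what the pulse delivers. Repeat that check for siRNA, older larvae, adults or settings other than 125 V and 20 ms.

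Only then choose your replication. Turn the pilot's fractional knockdown k into cycles with d = −log2(1 − k), and take s as the standard deviation of paired ΔCt differences. About 8(s/d)² + 2 independent batches gives 80% power at two-sided 5% significance.

For the readout, amplify outside the dsRNA region, because leftover template can escape DNase and mask a real drop. Include untargeted transcripts and a protein activity assay, since good knockdown need not change the worms' appearance.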